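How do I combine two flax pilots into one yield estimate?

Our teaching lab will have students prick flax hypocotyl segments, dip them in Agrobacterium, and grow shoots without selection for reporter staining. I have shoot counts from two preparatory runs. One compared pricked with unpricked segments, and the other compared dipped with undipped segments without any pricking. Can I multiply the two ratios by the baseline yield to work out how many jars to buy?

Best answer: Multiplying assumes that the dip has the same proportional effect whether or not the tissue has been pricked, and neither run tests that. The assumption can fail badly. Immature camelina embryos appear indifferent to inoculation alone, yet inoculating pricked ones can roughly double their output or better. That is a tentative finding in another species, so do not borrow the factor. Your segments already have cut ends, and inoculation could also lower their yield.

Rehearse exactly what the students will do, with pricking followed at once by live Agrobacterium, in at least three dishes of 20 segments. Alongside, run segments with neither treatment, each treatment alone, and pricking plus a bacteria-free dip. Use the same antibiotic to suppress Agrobacterium in all groups, with no plant selection.

Work out shoots per starting segment, dish by dish. Compare the change caused by dipping in pricked and unpricked tissue. Then multiply the class's segment count by the full treatment's mean yield and divide by shoots per jar. Check that total again as the shoots elongate.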